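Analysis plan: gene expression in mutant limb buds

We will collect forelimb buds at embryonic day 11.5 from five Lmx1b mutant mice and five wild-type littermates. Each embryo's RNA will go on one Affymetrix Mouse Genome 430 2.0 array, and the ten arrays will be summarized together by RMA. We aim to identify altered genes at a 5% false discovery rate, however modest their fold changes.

Testing straight from RMA would leave this list exposed to residual intensity-dependent skew. With no minimum fold change, even slight curvature can decide most of its membership.

We will therefore first graph the genotype difference in mean log2 expression against average expression. Each embryo will also get a graph of M = x − r against A = (x + r)/2, with x its log2 value and r the probe set's mean after dropping the top and bottom quarters.

Should every trend follow zero, the RMA values will be tested unchanged.

Should the trends curve, we will treat the curvature as most likely technical and apply global rank-invariant set normalization. The 5,000 noncontrol probe sets with the lowest rank variance will anchor one lowess fit of M on A per embryo, at span 0.25. That curve will be interpolated and subtracted from all the embryo's values before testing.

Important genes that enter or leave the list will go to qPCR with external standards. Where it confirms a difference, we will report the gene, even if correction removed it. Where it shows none, we will drop the gene.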